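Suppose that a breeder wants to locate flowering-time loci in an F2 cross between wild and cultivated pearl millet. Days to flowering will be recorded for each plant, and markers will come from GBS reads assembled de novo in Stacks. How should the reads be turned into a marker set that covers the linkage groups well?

GBS reads begin at restriction sites, so they pile up into short loci, which ustacks summarises as consensus sequences for each plant. These must then be matched across plants. The customary tool, cstacks, misses shared tags without warning in some deep finger millet libraries, and it can miss most of them in a mixed-species panel. A pearl millet analysis should allow for the same loss.

Write all the consensus sequences, labelled by plant, into an artificial FASTQ file, and run ustacks with -m 1. For a wide cross, -M 2 -N 4 is a serviceable first setting. Running cstacks with equivalent settings on the parents and deepest offspring shows whether the choice matters here.

Retain tags carried by at least half the plants. Closely similar tags left in a reference hide SNPs, so compare all tags with blastn and reduce each group of at least 98% identity to one member. Align the reads, call SNPs, and discard tags whose SNPs disagree in a fifth or more of the offspring. The breeder should map flowering time with the markers that remain.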